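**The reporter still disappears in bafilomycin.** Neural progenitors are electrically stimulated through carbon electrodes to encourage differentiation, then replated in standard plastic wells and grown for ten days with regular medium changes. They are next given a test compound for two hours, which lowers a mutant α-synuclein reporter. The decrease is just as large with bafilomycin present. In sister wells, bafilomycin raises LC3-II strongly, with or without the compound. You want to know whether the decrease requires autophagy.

This result can mislead when cells are electrically stimulated during the drug exposure. Stimulation can then wipe out much of the LC3-II buildup, so the inhibitor needs checking in stimulated dishes collected as the current stops. Here the cells left the electrodes ten days before they met the drug. No current passes during the assay, and the sister wells match the conditions in which the reporter falls. Use the standard inhibitor comparison.

1. Assemble the four usual groups, which are vehicle, compound, bafilomycin, and compound plus bafilomycin. Use independent cultures with matched solvent and harvest times, and with the inhibitor present throughout compound treatment.

2. Normalize the reporter and LC3-II to a loading control, using exposures within the linear range.

3. Confirm that bafilomycin raised LC3-II. Your sister wells already show this. A rise in p62 adds support, although it may be smaller.

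4. Check that viability is similar across groups, since damaged cells can lose protein for unrelated reasons.

5. Calculate the fractional reporter loss without inhibitor as 1 − (compound/vehicle). Calculate the loss with inhibitor as 1 − (compound plus bafilomycin/bafilomycin alone), where the numerator is the signal from the combined treatment.

6. Compare the two losses against the variation between cultures. A clearly smaller loss in bafilomycin would support a lysosomal route. Similar losses, measured with reasonable precision, argue against one.

Your losses are similar and the inhibitor is active. Provided the cells are healthy, report that the compound's effect does not appear to require autophagic degradation over these two hours. No additional electrode controls are needed. To find the actual route, go on to examine proteasomal degradation, secretion and reduced synthesis of the reporter.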